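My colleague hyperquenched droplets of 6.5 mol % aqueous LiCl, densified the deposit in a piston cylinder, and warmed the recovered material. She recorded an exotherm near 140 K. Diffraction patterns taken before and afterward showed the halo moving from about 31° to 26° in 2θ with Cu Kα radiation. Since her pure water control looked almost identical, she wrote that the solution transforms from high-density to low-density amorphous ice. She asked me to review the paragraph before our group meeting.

Her measurements establish expansion but leave its mechanism open. A salt-dominated glass softens near 140 K and loses its densification there, closely imitating water's polyamorphic transition. For hyperquenched LiCl, such relaxation is the better provisional reading from about 5.8 mol % upward.

She should look for a separate glass transition in the dense state. To expose it, she can anneal to 175 K at 1.9 GPa, decompress at 140 K to 0.15 GPa, and quench. She should then scan at 30 K/min just beyond the exotherm without crystallizing, hold near 128 K for 30 minutes, cool and rescan.

A first-scan transition near 120 K would support polyamorphism. One large step near 140 K in both scans, matching a concentrated reference, would indicate relaxation. That step in the rescan alone would settle nothing. If diffraction every 2 K also shows smooth drift, she should write that the glass relaxes continuously toward its ambient-pressure structure.

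The concentration boundary has thin support and laboratories disagree, so she should also run weaker and stronger solutions.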